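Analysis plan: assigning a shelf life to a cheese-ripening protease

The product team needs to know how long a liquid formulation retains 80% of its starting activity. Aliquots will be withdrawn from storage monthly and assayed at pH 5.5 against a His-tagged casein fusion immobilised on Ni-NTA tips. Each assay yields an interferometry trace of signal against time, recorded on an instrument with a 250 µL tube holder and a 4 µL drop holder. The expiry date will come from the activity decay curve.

Run both the final wash and the digestion in drops, after clearing excess substrate in a tube. In a tube at this acidity, tagged protein steadily leaves the nickel surface. Even dead enzyme would appear active, and uncorrected rates would give too long a shelf life. In a drop, expect a level background.

For each aliquot, take a tube baseline for 30 seconds and load substrate to the same saturating signal. Wash for 60 seconds in a tube, ignoring the moderate decline, and then for 30 seconds in a fresh drop. Exchange that drop for enzyme in the same buffer, diluted into the range where rate tracks concentration.

Fit approximately seconds 2 to 10 and calculate rate = −Δsignal/Δtime − drop blank rate. Subtracting tube drift instead would understate activity. Divide by the month-zero rate, fit the decay, and find where its lower confidence bound crosses 0.80.

The stability of drops rests on a few short runs, so confirm flat traces with inactivated formulation each month. Keep drops under about five minutes to limit evaporation.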